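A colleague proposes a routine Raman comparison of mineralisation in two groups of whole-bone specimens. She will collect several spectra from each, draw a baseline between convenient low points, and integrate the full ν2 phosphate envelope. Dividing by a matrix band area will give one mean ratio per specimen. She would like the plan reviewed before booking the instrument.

The main change needed is to the integration. The full envelope includes a shoulder near 393 cm⁻¹ that belongs to organic matrix, so it overstates mineral-to-matrix ratios. This is known in bovine cortical bone and in human maxilla and femur under 633 nm light. With other specimens or lasers, she should inspect averaged spectra for the same overlap.

Her convenient low points must also fall outside 380–410 cm⁻¹, or the baseline can eat into the phosphate signal.

I suggest starting from an average and fitting 375–500 cm⁻¹ with five Gaussians. One, near 392 cm⁻¹, takes the shoulder, and only the remaining four count towards mineral. She should confirm stability before fitting noisy individual spectra. Restricting integration to 410–460 cm⁻¹ is an easier alternative, and neither choice has been shown to beat the other. Some organic signal sits under the band, remains in that window, and may enter the fitted total too.

She should go ahead once the shoulder is excluded from both baseline and area, with identical processing for both groups.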